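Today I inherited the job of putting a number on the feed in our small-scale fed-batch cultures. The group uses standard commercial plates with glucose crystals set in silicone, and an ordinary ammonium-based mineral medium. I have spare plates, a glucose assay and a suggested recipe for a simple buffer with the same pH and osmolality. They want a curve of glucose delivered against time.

What does my test liquid need to reproduce? Release is osmotic, so the buffer sounds reasonable, but it leaves out ammonium. With this matrix, measurable delivery drops to about half by roughly 20 mM ammonium and then stays there. I could hand over a beautifully straight curve that is twice too high. A reaction between ammonia and glucose within the silicone might explain the drop, although that is unproven.

I'll therefore use the medium itself, uninoculated, at our culture temperature. At each time point across the run, I'll assay three separate wells and correct their volumes for evaporation by weighing. Then I'll fit mass = rate × time + intercept, leaving the intercept free for the early burst and dropping the saturating region above about 13 mg per well in 96-well format.

I should label the curve with both medium and plate type. One high-release formulation hardly responds to ammonium, pH or osmolality, so I don't want anyone treating "divide by two" as a general rule.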